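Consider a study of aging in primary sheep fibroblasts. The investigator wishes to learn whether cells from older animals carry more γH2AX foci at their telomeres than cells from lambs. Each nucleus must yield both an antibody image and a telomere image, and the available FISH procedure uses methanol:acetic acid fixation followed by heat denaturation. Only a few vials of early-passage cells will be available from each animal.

A hurried experiment could report no age difference merely because the foci were lost in preparation. In human U2OS cells, 1:1 methanol:acetic acid applied before antibodies removes about two-thirds of γH2AX foci after severe damage and almost all after slight damage. Similar losses should be anticipated in sheep cells. Surviving 53BP1 foci would be no reassurance, since they persist where γH2AX fails.

If, as seems likely, the acid extracts histones, an antibody added afterward has little left to bind. Staining that is already complete, however, tolerates the acid in U2OS cells without a crosslinker. This order is an inexpensive precaution for primary cultures.

Fix the cells in prechilled absolute methanol for 5 minutes at −20°C and give three PBS washes. Block for 1 hour at 37°C in 1% BSA. Incubate with primary antibody overnight at 4°C, wash, and incubate for 1 hour at room temperature with a secondary carrying Alexa Fluor 488 or 555. With staining finished, refix for 20 minutes at −20°C in fresh, ice-cold 1:1 methanol:glacial acetic acid. Wash three more times in PBS and begin FISH.

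Contrast in damaged cells may fall to as little as a third of its original value. Detection thresholds must therefore be established on fully processed specimens, and all animals compared under a single protocol.

Outcomes are not uniform across laboratories, and scarce cells and heat denaturation make a pilot especially important. Expose expendable fibroblasts to 1–10 μM etoposide for 2 hours, including a low dose, which reveals losses best, and an untreated control. Compare counts and contrast with methanol only, acid before staining and acid after staining. Count again after the heated FISH procedure. Should both orders fail, a different antibody or a light crosslink after staining may help, provided FISH still works.

Thaw the study vials only when the pilot shows that foci survive to the final image.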